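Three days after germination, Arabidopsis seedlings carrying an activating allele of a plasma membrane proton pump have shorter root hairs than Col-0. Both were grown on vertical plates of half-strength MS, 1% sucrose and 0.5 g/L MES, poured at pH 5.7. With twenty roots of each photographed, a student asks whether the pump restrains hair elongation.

Exported protons enter the agar, and pH 5.0 shortens even wild-type hairs. MES has a pKa near 6.1, so its unprotonated fraction, 1/(1 + 10^(6.1 − pH)), falls by about 0.2 between pH 5.7 and 5.0. These plates, at roughly 2.5 mM MES, therefore buffer only about 0.5 mM acid over that range, which activated roots can exceed locally. Using 10 mM quadruples the allowance.

Consequently, grow both genotypes at both concentrations and compare mutant minus Col-0 length at equal ages. If stronger buffer erases or flips the deficit, external acidity is the likely cause.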